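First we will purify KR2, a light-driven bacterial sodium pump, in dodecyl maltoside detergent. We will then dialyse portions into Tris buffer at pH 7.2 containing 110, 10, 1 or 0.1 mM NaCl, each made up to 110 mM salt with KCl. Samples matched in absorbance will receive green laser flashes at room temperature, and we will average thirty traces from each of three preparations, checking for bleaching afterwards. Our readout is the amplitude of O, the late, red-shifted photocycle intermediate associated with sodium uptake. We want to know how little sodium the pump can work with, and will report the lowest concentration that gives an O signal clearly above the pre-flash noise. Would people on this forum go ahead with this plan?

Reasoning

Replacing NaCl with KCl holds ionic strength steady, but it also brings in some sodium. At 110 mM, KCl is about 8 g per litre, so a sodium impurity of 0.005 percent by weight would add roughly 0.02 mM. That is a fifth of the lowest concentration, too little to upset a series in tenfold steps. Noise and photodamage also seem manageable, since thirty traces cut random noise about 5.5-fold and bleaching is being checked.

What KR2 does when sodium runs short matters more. The two lowest samples are essentially potassium solutions, so the plan relies on the pump rejecting the next alkali metal almost perfectly. If, for illustration, it favoured sodium a thousandfold, the two ions would contribute about equally at 0.1 mM. A signal above the noise would then say little about sodium.

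Nothing in the set-up supplies the real selectivity, and here the argument has to give way to what has been measured for this protein. KR2 appears to carry potassium weakly, and abundant potassium can yield a small O signal near pH 7, even when the sodium present would give hardly any alone. The evidence is thin and differs from lab to lab.

I would go ahead only after swapping KCl for N-methyl-D-glucamine chloride, whose cation is too bulky to be pumped. Test the potassium risk yourselves with one extra portion containing 1 mM NaCl and 109 mM KCl, looking for more O than in its potassium-free partner. I would trust the revised series to show where sodium-dependent O becomes detectable, though transport could persist below that.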